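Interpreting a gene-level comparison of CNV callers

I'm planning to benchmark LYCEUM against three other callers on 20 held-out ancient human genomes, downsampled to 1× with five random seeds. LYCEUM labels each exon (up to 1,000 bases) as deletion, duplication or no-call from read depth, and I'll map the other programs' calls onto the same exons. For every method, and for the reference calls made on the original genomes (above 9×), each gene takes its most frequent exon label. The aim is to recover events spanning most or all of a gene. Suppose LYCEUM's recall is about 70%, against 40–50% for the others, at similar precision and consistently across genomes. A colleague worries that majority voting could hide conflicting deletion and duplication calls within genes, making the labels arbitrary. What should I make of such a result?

The obvious reading is that LYCEUM recovers more gene-spanning CNVs at 1× than the other callers. A recall advantage of 20 to 30 percentage points at similar precision isn't simply the result of calling more freely, and consistency across 20 held-out genomes makes a few favourable samples an unlikely explanation.

Majority voting could undo that if many genes had nearly equal numbers of deletion and duplication exons, so that their labels turned on one exon or a tie-break, and if those decisions systematically favoured LYCEUM. That is unlikely for the events you want. A deletion or duplication covering most of a gene pushes most of its exons in the same direction. At 1×, a weak signal will mainly turn an exon into a no-call, while mistaking a loss for a gain requires a much larger error. Occasional opposing calls are just what the vote should overrule. Real genes containing both a loss and a gain should be uncommon, far too few to account for a gap this size. The same rule also applies to every caller and to the reference, and arbitrary labels would tend to reduce agreement and cost precision, rather than give one method a steady advantage.

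The straightforward reading holds. You can report that, at 1×, LYCEUM recovers about 70% of the gene-level events called in the higher-coverage genomes, against 40–50% for the alternatives, at comparable precision. State the voting rule in the methods and keep the analysis as planned.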